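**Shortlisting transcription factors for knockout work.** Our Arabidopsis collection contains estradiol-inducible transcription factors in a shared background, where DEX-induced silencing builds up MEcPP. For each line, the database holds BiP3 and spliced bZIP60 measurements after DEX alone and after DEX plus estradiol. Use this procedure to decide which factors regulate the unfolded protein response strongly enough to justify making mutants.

Ranking the raw changes could promote inactive factors as repressors and discard real activators. Estradiol itself can lower both markers without an XVE construct, even with silencing and MEcPP unchanged.

1. Rerun candidates beside the parent, all on DEX with and without estradiol. Sacrifice unstressed groups if necessary, since they cannot reveal this suppression.
2. Calculate each line's mean estradiol shift in Ct(reference) − Ct(marker). Measure the parent's every run, because the suppression is poorly characterised.
3. Subtract the parent's shift to isolate each factor's contribution, and shortlist by this interaction and its confidence interval.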